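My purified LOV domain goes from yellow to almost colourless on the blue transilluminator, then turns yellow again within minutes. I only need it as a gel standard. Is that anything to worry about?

No, that's a healthy LOV domain doing its job. Blue light makes the flavin bond to a nearby cysteine, which removes the yellow colour. The bond breaks spontaneously in the dark, and the colour returns.

It will run the same on SDS-PAGE either way, so use it as normal. Stain it as usual, since denaturation releases the flavin and the band won't be yellow. Freeze it in small aliquots, and avoid leaving the stock on the transilluminator, as prolonged exposure can damage it.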